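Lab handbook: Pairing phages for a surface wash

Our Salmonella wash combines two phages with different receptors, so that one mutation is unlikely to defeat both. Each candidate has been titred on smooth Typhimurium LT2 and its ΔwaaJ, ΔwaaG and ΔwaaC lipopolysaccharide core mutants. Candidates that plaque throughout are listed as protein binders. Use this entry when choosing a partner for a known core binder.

1. Treat "protein binder" as provisional. Truncations also remove O-antigen, potentially exposing a protein inaccessible in wild type, so both partners might need the core.
2. Test ΔwaaB, which removes the branch galactose but keeps O-antigen. Check its ladder by silver staining, because thinner coverage could expose proteins.
3. Measure adsorption even on sensitive mutants, since plaques can conceal poor attachment. Calculate 1 − (supernatant titre / cell-free control titre).
4. Reconsider the pairing if ΔwaaB resists and complementation restores infection, because both phages then need the core. Continued sensitivity clears only that galactose.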